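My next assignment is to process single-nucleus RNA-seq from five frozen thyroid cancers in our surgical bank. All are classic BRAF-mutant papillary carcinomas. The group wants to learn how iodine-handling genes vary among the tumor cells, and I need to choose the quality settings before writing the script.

Does thyroid cancer call for a looser mitochondrial filter? It does when the tumor is anaplastic, where high-mitochondrial nuclei can form the bulk of a sample and include likely cancer cells. Mine are BRAF-mutant papillary tumors, which show little of that pattern, so I have no reason to raise the limit. I'll correct background RNA, remove doublets, and use my regular gene and count thresholds with the ordinary 5% cutoff. Then I'll cluster and examine the iodine-handling genes.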